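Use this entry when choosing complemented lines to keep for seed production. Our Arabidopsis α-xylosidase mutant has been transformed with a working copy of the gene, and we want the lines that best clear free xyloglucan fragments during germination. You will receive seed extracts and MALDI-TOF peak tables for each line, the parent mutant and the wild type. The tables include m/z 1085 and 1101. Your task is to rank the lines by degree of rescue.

These peaks arise when sugars pick up metal ions during MALDI. Sodiated Hex₄Pent₃ gives 1085, while either its potassium adduct or its oxidized sodium adduct gives 1101. Germinating mutant seeds can contain substantial oxidized sugar, so assuming potassium could distort the ranking.

1. Rerun the extracts by high-resolution negative-mode LC-MS/MS, because deprotonated ions are free of the metal ambiguity.
2. Extract both 1061.341 and 1077.336, which differ by one oxygen, or 15.995 Da. A line can look rescued at the first mass while still accumulating the second.
3. Fragment 1077 and look for 941. Losing 136 Da rather than the ordinary cross-ring 120 Da locates the oxygen on the reducing-end residue.
4. Include an unmodified standard in a repeat extraction, so that oxidation from handling is not attributed to a line.
5. Divide each form's area by the sucrose area to correct for loading, provided that sucrose is stable across lines. Keep the two ratios separate, since the forms may ionize differently.
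6. Favor lines in which both ratios approach wild-type values, because rescue should remove both accumulations.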